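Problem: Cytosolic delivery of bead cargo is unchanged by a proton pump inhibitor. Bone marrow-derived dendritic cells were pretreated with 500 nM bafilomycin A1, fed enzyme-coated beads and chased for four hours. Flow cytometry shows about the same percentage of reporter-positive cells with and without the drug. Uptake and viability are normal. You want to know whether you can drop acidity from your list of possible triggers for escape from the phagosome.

First find out whether the treated phagosomes still acidify. A high bafilomycin dose can leave a mild pH drop, which may be all that escape needs. Evidence for this is limited and varies between labs, so test your own cultures.

1. Couple pHrodo to beads matching your cargo beads and coat them with ovalbumin. Sample untreated, vehicle and inhibited cells across the chase. Untreated cells matter because some dendritic cells naturally keep phagosomes near neutral.
2. Stain external beads with antibody on ice to exclude them, and analyse the live, chilled cells at once.
3. Calculate (drug signal − starting signal)/(vehicle signal − starting signal). A signal far below vehicle can still have risen from its own start. To obtain pH, calibrate with ionophores in known buffers.
4. Find the lowest ammonium chloride concentration that flattens the signal, and confirm that it spares the reporter readout.
5. Run escape with vehicle, bafilomycin and base in parallel, never washing the base out.
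6. Titrate cargo at constant total protein, comparing cells with one bead. Halving the cargo may move the positive fraction by only a few percentage points.

Escape that survives both treatments with verified neutralisation means acidification is dispensable within the assay's sensitivity. Loss under both supports a requirement. Escape that survives partial neutralisation by bafilomycin but fails in the base means strong acidification is unnecessary, while a mild drop may matter. That pattern gives neither proof nor a pH threshold, and the base also swells compartments and alters trafficking.

If calibration shows that bafilomycin holds your phagosomes neutral throughout, residual acidity is no concern. With only your present data, report that escape was not detectably reduced, suggesting that strong acidification is not required, and that a need for mildly acidic pH cannot be excluded.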